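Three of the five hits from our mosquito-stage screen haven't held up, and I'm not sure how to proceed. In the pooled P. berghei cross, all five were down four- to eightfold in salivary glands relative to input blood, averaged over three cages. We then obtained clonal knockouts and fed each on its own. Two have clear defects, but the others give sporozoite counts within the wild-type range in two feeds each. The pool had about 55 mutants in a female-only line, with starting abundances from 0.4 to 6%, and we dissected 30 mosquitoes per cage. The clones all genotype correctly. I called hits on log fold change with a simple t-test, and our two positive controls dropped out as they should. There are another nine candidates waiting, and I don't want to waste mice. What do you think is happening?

Most likely the three were false positives from the oocyst bottleneck. At, say, 50 oocysts per mosquito, a mutant at 0.4% founds only six across 30 mosquitoes, and their sporozoite yields vary widely. A t-test on three cages across 55 mutants will pick up some chance drops, even when strong controls behave.

Plot fold change against starting abundance for each cage. If the failures started below about 1% and vary between cages, that's your likely answer. If they were abundant and fell consistently, consider a defect specific to competition or the female-only background, and test that by crossing them in a small pool with neutral controls. Two feeds could also miss a twofold defect, though probably not an eightfold one.

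Check the female-only line too, especially if it's a map2 knockout, which may itself impair sporozoite development. If each mutant carries one background and one target barcode, the background should stay near 50% of reads. If it falls or turns erratic in mosquitoes, rescreen in a hap2 knockout.

Hold off cloning the nine. Reanalyse with abundance-dependent variance and false discovery correction, then rescreen them in one evenly mixed pool with the three failures, one confirmed hit and three neutral mutants. That puts each near 6% and takes only a few mice. Use three cages fed on separate mice, dissect about 60 mosquitoes each, and sample midguts around day 12 for oocyst counts and barcodes.

Clone only those that fall against the neutrals in every cage. If you can't rescreen, start with the candidates that were most abundant and dropped most consistently.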